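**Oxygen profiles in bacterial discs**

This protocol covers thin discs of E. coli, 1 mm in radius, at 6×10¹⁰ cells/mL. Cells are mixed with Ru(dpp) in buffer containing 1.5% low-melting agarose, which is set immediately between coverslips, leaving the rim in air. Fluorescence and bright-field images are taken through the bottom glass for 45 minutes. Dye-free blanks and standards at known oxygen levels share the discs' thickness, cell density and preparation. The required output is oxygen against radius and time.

Convert the entire disc, including its centre. Central intensities become unreliable in dense liquid droplets, where anoxic cells stop swimming and drop onto the lower glass, dimming the dye as though oxygen were present. Here the agarose holds cells in place whatever their oxygen supply. No sediment forms, so the matched standards represent the sample and no central mask is needed.

1. Use the same illumination, exposure and temperature for samples and standards, because each affects brightness independently of oxygen.

2. Subtract the dye-free blank from all images, since camera offset and autofluorescence would distort intensity ratios. Correct uneven illumination so that it is not mistaken for a gradient.

3. Find the rim in bright-field and average intensity by distance from it, all the way to the centre. Oxygen enters at the rim, so these averages reduce noise while preserving the profile.

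4. Divide by the air-saturated standard to obtain F = I/I_air. Treat the anoxic standard likewise to obtain F₀. Avoid using the disc's own edge as the reference, because slow transfer from the air can leave it below saturation.

5. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1) at every radius. This assumes linear Stern–Volmer quenching, so substitute an empirical curve if the intermediate standards disagree with it.

6. Repeat for each frame, because the gradient takes time to develop. If total oxygen is wanted, integrate over the full disc volume, as all of it has been measured.

7. Compare the oxygenated width with L = √(D·c_sat/(k·n)) to catch calibration errors. Here D is oxygen diffusivity, c_sat its saturation concentration, n the cell density and k about 4×10⁴ molecules per cell per second. Expect oxygen to decline over several hundred micrometres towards a bright, nearly oxygen-free centre, and report those central values as measurements.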